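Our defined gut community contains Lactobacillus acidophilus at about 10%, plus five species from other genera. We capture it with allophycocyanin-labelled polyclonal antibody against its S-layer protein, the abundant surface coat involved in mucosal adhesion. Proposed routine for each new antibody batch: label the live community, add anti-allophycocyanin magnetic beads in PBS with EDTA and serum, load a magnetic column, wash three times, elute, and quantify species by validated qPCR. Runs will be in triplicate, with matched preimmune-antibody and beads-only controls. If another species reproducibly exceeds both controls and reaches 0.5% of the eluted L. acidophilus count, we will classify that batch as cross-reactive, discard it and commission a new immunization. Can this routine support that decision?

The decision requires that excess recovery of another species be attributable to antibody recognizing that species. Other routes into the eluate must therefore be accounted for.

Sticking to beads or the column is measured by the beads-only control. General immunoglobulin binding is measured by the preimmune control. Validated qPCR addresses misidentification, and triplicates address chance carryover.

A remaining route is attachment to L. acidophilus itself. Its surface is adhesive, and lactobacilli can coaggregate with other genera. A perfectly specific antibody would pull down the target together with any attached cells. Neither control captures the target, so both lose those passengers in the flow-through. The passenger species would then reproducibly exceed both controls, exactly as a cross-reacting species would.

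EDTA weakens adhesion that depends on divalent cations, and serum blocks some nonspecific binding, but neither ensures that existing aggregates separate. Washing removes loose cells while retaining clumps anchored by a labelled cell. The threshold also offers little protection, since 0.5% is only one passenger per 200 target cells, in a mixture where other species outnumber the target ninefold. Coaggregation has not been measured here, but very little would suffice. A good batch could be discarded, and its replacement could fail for the same reason.

The two explanations separate when the target is absent. Direct antibody binding should persist, whereas capture through L. acidophilus should disappear. The other species must be grown without it, since depleting it from the mixture could leave shed S-layer protein on their surfaces.

The routine as proposed therefore cannot justify discarding a batch. Each batch should instead be tested on the five other species grown without L. acidophilus, at their usual cell numbers and with the same capture procedure and controls. A new immunization is warranted only if a species still reproducibly exceeds both controls and reaches 0.5% of the L. acidophilus count recovered from a parallel complete community.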